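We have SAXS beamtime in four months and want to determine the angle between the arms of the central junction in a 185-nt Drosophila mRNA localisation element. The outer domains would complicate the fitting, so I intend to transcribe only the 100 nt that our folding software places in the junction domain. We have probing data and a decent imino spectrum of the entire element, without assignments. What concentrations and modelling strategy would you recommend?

Settle the ends of the transcript first. A mispaired RNA can be monodisperse and scatter beautifully, giving you an angle for a junction that the real element never forms. Software can misplace stems even with probing data, and it may give no hint that one terminal residue holds an arm together. Your imino spectrum offers a direct check without assignments.

1. Rerecord the entire element in a buffer you can use for all comparisons, such as 20 mM MES, pH 6.0, and 50 mM NaCl at 298 K.

2. Work inward from both sides together, taking 10 nt off each per construct until you reach the junction. Keep track of extra residues introduced for transcription.

3. Flag a construct if it has even one convincing new resonance or lacks a core resonance. For now, call a resonance core whenever a smaller construct has it where the parent does.

4. Do not treat a flagged construct as the lower size limit. Swap primer partners to get uneven truncations on the same 10-nt grid, including smaller ones. Cutting further can remove a strand that was competing for the native pairing, so watch for resonances that reappear.

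5. Fill in the gaps where the spectrum changes. Two failures, the larger with extra resonances and the smaller with missing ones, can hide a good construct between them. Anchor one end and add back one residue at a time to the smaller, skipping none. Then see whether the anchored end can move inward.

6. Keep the shortest version that raises neither flag. Compare imino NOESY spectra with the parent, and assay function if practical. Only then assign it, using models that agree with the noncanonical pairs you see.

At the beamline, use SEC-SAXS or a dilution series around 0.5 to 2 mg/mL, and fit models built on that verified pairing. This trimming strategy has little testing behind it and none in magnesium, so repeat the overlay in your scattering buffer. Report the angle as the fragment's, because matching iminos cannot establish identical tertiary structure.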